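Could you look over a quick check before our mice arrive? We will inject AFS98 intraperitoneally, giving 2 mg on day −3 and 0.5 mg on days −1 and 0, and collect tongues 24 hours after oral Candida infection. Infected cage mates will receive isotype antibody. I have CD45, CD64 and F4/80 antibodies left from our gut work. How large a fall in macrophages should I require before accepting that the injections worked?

Make loss of Langerin⁺ dendritic cells your criterion. In infected tongue, this schedule largely removes them while Langerin⁻ macrophage-like cells stay near control numbers, so your check could reject a successful treatment. CD64 will mislead you because these dendritic cells express it strongly.

Add trypsin to your collagenase IV and DNase digest to free epithelial cells. Split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, then compare bead-based counts with your infected isotype group. Evidence for this pattern is limited, so examine all four subsets for partial losses.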